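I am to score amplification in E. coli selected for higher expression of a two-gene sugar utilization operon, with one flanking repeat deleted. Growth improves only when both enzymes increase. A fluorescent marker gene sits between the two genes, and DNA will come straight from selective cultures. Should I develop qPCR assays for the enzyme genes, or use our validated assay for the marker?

Collapse of amplifications during unselected growth is the obvious concern, but these cells stay under selection until harvest.

What makes me pause is counting a stand-in. A stand-in misses cases whenever the event can succeed without involving it. With a marker beside a selected gene, that really happens: duplications arise even without the repeat, some stop short of the marker, and their carriers get mistaken for promoter mutants.

That requires a useful duplication that leaves the marker out. In my strain, copying either gene alone brings no gain, and any continuous segment containing both must contain what lies between them. The duplications that selection favours therefore carry the marker, and new assays would count the same segment again.

I will use the existing marker assay, normalized as usual to a distant single-copy locus and to the ancestor, and score clones above the ancestral range as amplified.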